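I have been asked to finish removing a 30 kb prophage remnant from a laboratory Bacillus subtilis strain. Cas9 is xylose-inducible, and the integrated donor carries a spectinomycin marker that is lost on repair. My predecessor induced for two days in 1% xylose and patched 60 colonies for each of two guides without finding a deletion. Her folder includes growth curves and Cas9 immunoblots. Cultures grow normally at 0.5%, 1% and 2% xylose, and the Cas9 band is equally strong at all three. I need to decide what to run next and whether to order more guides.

Writing "both guides inactive" would claim more than these plates show. Finding nothing among n colonies only puts the frequency below about 3/n, which here is 5%. A usable guide could easily sit under that.

Should I change the induction too? That matters when Cas9 toxicity has forced the inducer down to a level that permits growth. Weak guides may then be short of Cas9, and one generation at about five times the growth-arresting concentration, followed by plating without inducer, can bring out deletions.

But these cultures grow normally at every concentration tested, and Cas9 has already levelled off by 0.5% xylose. Nobody held the dose down to keep the cells growing. Expression is saturated, so a burst of extra xylose would supply no extra Cas9. I will keep the existing induction and put my effort into screening.

1. I will grow both strains with selection and without xylose.
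2. I will wash them and induce in 1% xylose as before, leaving out spectinomycin because edited cells lose that resistance. An uninduced culture will show the background marker loss.
3. I will plate dilutions without xylose to get single colonies.
4. I will patch 300 colonies per guide with and without spectinomycin. About 3/p colonies give a 95% chance of catching an event of frequency p, so this covers deletions as rare as 1%.
5. I will test sensitive colonies by PCR with primers outside the homology arms and sequence the junction, since marker loss alone does not prove a deletion.

One confirmed clone finishes the job. If neither guide gives one, I will record both as below about 1% under full induction and order guides at other positions. I will also recheck the donor arms, because poor repair would hold back any guide.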